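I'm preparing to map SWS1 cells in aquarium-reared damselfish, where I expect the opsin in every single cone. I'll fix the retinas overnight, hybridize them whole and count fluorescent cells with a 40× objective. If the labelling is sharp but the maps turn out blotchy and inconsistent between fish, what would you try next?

Your count comes after a severe treatment of the tissue's outer surface. Whatever is least securely held tends to give way in such steps, even after fixation. Some mitochondrial complexes from formaldehyde-fixed cells still fall into subunits in detergent, probably because too few links formed.

For you, the likely casualties are the cones themselves. Sharp labelling doesn't exclude gaps, which would depress densities and masquerade as differences between fish.

I would change which retina you count. Hybridize one eye solely to confirm, in intact areas of every region, that SWS1 cells and single cones coincide. Fix its partner, leave it unhybridized, and mount it photoreceptor side up with orientation marked. Build the map from single cones counted by shape at about 200 systematic random sites.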